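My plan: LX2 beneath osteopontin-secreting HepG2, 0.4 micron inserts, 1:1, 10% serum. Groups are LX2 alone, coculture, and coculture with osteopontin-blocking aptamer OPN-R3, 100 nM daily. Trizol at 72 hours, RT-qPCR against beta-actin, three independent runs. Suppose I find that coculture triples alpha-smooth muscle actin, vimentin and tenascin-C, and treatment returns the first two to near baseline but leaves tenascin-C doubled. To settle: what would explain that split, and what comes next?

The obvious reading is that osteopontin drives most of the rise in alpha-smooth muscle actin and vimentin, but only about half of the tenascin-C increase. Another HepG2 signal, plausibly TGF-beta, could sustain the rest, or tenascin-C could need less residual osteopontin to stay induced.

Could daily oligonucleotide simply be dampening the stellate cells? It would have to erase two threefold inductions relative to beta-actin while leaving a third transcript doubled. General toxicity fits that poorly. The dose is also modest, at most about 300 nM if it all accumulated, and without transfection reagent little reaches the cytoplasm. A nonspecific effect that large and selective is unlikely.

Next, titrate OPN-R3 upwards, with a nonbinding mutant as the routine comparator, and test it with and without a TGF-beta receptor inhibitor. If more aptamer removes the remaining tenascin-C, blockade was incomplete. If only the combination does, TGF-beta signalling supplies the remainder.

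The working interpretation holds: the first two markers depend largely on osteopontin, while tenascin-C probably has a second input.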